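A plant biologist naturally assumes that a fluorescent root cell is expressing its reporter, especially one designed to stay in the endoplasmic reticulum. With mCherry, however, some protein can remain free and slip through channels into adjoining cells. These acquire a dim glow that passes for weak gene activity.

An anatomist injecting tracer into the mouse cerebellar nuclei likewise credits every labelled fibre to that site. Yet tracer can reach a nearby group of neurons, probably along a fibre tract, and their connections then enter the map. In both cases real signal is assigned to the wrong origin, because the label had a way out.

Consider a worked case from animal breeding.

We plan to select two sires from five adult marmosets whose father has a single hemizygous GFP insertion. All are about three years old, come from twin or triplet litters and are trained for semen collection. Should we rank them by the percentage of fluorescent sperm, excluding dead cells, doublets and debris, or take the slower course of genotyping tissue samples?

A carrier littermate corresponds to the expressing root cell or the injection site. The shared fetal circulation provides the way out, seeding his siblings with blood stem cells. Their immune descendants might deposit protein on sperm, although this is unproven. Ranking by fluorescence could thus promote a male who cannot transmit. Unlike the root's halo, this exchange involves whole cells with their DNA, so PCR on blood or untreated skin also misleads.

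Choose genotyping, and choose the tissues carefully. Though the evidence is sparse, a non-carrier can have roughly a third of his sperm score positive after strict gating, with no transgene detectable in sperm DNA. Culture skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood cells. Run PCR on these and on sperm, with a host-gene control. Select males positive in both, and predict 50% transmission for each, whatever his fluorescence.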